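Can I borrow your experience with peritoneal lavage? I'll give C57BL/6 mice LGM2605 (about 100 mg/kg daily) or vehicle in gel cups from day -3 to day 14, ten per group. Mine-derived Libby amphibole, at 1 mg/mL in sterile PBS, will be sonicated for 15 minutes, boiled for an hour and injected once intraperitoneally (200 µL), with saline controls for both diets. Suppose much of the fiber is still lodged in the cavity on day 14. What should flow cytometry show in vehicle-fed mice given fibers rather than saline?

Amphibole fibers don't dissolve on this timescale, and macrophages can't fully engulf the long ones. Cells that try are damaged and release IL-1β and chemokines, so retained fibers keep recruiting leukocytes. Lavage samples the cells that remain free in the cavity.

With mined material, I do wonder about endotoxin, since boiling won't reliably destroy it. Could that account for inflammation at your endpoint? You're injecting only 200 µg of mineral, so even a rough allowance of 10 ng per milligram gives just 2 ng, once. That might add to the influx over the first day or two, but it would have subsided long before day 14. The fibers are the stimulus that is still there, so I'd attribute the late response to them.

I'd therefore expect clearly more total leukocytes in the fiber group than in the saline group. Neutrophils (CD11b+ Ly6G+), which are nearly absent after saline, should be elevated, although below their early peak. You should also see more Ly6C-high monocytes and recruited macrophages with low to intermediate F4/80, and probably more eosinophils. Resident F4/80-high, Tim4+ macrophages will probably make up a smaller share, as they die or adhere around fiber deposits and are diluted by incoming cells. Saline mice should show mostly resident macrophages and B cells.

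Report cells per cavity alongside percentages, because the influx can lower a population's percentage even when its number hasn't changed.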